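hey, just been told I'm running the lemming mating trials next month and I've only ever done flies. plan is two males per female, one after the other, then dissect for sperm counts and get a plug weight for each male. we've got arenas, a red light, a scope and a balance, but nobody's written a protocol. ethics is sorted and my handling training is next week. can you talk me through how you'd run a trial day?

I'd pilot four to six females first, because one final dissection won't reliably give you a result for each male. The second may dislodge the first plug or fuse his own to it, and their sperm will mix. Even a clean split needn't separate the males, as the piece nearest the cervix can hold material from both in bank voles, and possibly in lemmings. Collecting the first plug between males gives you both weights but removes its effect on competition. If that effect matters, leave it and get weights from separate single matings. Sperm counts per male also need single matings or genetic estimates of each male's share.

Ask the colony staff how your species shows receptivity, as mouse oestrus timing may not apply. Then plan on two or three females a day:

- Beforehand, weigh the animals, randomise male order, preweigh individual tubes and warm your medium to 37°C.
- Start around lights-off under dim red light, with video running. Allow 15 to 30 minutes to settle across a mesh divider.
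- Pair her with male one and log mounts, intromissions and ejaculations. Stop if there's no mounting within about an hour. Lemmings can fight hard, so keep a separator and gloves ready, and agree stopping rules in advance.
- Remove him after a fixed number of ejaculations, ideally one. Look for a longer final intromission followed by grooming and a pause, and verify this against plugs in the pilot.
- Collect the plug if planned and covered by your approval, without forcing it. Introduce male two after a fixed gap, say 30 minutes.
- Euthanise her at a fixed time after his ejaculation, say 15 minutes. Open the vagina lengthways, photograph the plugs in place and weigh them promptly. For double or fused plugs, record each piece's position and weight, but enter both males' individual weights as missing.
- Flush the uterus into 1 ml of medium, allow ten minutes to disperse, then dilute an aliquot in water to immobilise the sperm and count both haemocytometer chambers.

Clean arenas between trials and rest males for at least a week. Expect refusals, so have spare animals, and practise the dissection on surplus carcasses during your training week.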